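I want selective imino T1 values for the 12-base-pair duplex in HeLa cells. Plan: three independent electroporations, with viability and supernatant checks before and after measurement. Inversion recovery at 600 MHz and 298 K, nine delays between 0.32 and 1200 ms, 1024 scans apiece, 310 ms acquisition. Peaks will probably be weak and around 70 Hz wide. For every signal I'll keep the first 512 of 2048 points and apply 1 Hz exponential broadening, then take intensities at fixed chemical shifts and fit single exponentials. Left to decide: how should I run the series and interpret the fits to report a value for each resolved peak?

With peaks this weak, could the processing bias the fits? A 70 Hz line decays with a time constant of about 4.5 ms. Keeping 512 of 2048 points retains about 78 ms, or 17 time constants, so I am discarding essentially pure noise. Adding 1 Hz to a 70 Hz line barely changes its height or overlap. Both operations are also linear and identical at every delay, so they scale each recovery curve without altering its time constant. The processing can stay as it is.

Reading at fixed shifts suits weak signals because it avoids picking noise maxima near the null. I will set the shifts and phase from the longest-delay spectrum, use the same baseline procedure throughout, and retain negative intensities.

Assuming roughly 1.5 to 2 seconds per scan, the nine spectra will take around four to five hours. Cycling through the delays in short blocks will spread any change in the cells evenly across the curve. The viability and supernatant checks will tell me whether the signal remained intracellular over that time.

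I will therefore run the nine delays interleaved, with imino-selective inversion and a constant relaxation delay, accumulating 1024 scans each. For every resolved peak in each sample that passes the checks, I will fit I(t) = A − B exp(−t/T1), leaving A and B free to allow for incomplete inversion. I will estimate fit uncertainty from the spectral noise and confirm that the residuals show no trend and the curve approaches its plateau. I will then report each peak's mean and standard deviation across the three electroporations as its selective T1 in HeLa cells at 298 K and 600 MHz, a value that includes both magnetic relaxation and exchange with water.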